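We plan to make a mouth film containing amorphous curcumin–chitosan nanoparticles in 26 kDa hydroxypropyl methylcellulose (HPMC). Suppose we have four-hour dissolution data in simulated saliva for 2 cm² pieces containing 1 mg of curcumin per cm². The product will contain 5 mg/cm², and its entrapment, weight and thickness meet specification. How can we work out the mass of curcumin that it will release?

Released mass is M = A × L × f(L), where A is area, L is loading and f is the fraction released. Therefore M(5)/M(1) = 5 × f(5)/f(1). Proportional scaling assumes that f stays constant, and even unchanged mass requires f(5) to reach one-fifth of f(1). In this film, for reasons not established, f falls further, so the mass can more than halve. Your data therefore supply no lower bound. Measure both loadings side by side and compare milligrams. For the 5 mg/cm² product, use hydroxypropyl starch, which restores release where swapping the plasticizer does not.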